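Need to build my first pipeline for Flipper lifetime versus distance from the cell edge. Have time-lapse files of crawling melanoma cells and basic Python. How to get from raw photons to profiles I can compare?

Pool photons into bands by distance from the edge, then fit one decay per band. This is much more reliable than averaging noisy pixel lifetimes. Get it working on one frame before batching.

1. Load the raw data with ptufile, sdtfile or liffile, depending on format, into an array of frame, y, x and arrival time. Keep the pixel size and time bin width.
2. Sum over arrival time and segment the intensity image with scikit-image, using light smoothing, an Otsu threshold and hole filling. Check that dim lamellipodia survive.
3. Apply scipy.ndimage.distance_transform_edt to the mask and convert to microns. Then exclude bright vesicles, since removing them earlier creates false edges.
4. Define front, side and rear sectors from the smoothed centroid track, starting with 45 degrees either side of the axis for front and rear. Label edges as advancing, quiet or retracting, using ±0.2 µm/min as thresholds.
5. Sum the raw decays in 0.5 to 1 µm bands per sector, reaching 10 µm inward where possible and aiming for at least 10,000 photons each. If counts are short, pool the same band across neighbouring frames, each with its own mask.
6. Fit two exponentials plus background, convolved with the instrument response, using Poisson likelihood. Report the intensity-weighted mean, sum(a × tau²)/sum(a × tau), and keep the longer component too, since it is a common Flipper readout. Without an instrument response, fit the tail from a fixed start after the peak.
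7. Save a CSV with day, cell, frame, sector, edge class, distance, counts and lifetime. Average within cells, then compare conditions with cells nested within experimental days.

Plot both absolute profiles and profiles minus each cell's interior value, which separates overall shifts from changes in shape. If fits are unstable, phasors in PhasorPy are a good alternative, provided you have a reference of known lifetime.

For basal images on glass, compare slopes and lifetimes beyond the outer 2 µm. Free membrane curving up at the outline reads longer than adhered membrane, giving even retracting edges a high rim. Protrusive tension shows as a longer, roughly linear decline further in. If you can image more, subtract the profile of similarly shaped, actin-arrested cells (8 µM jasplakinolide, 5 µM latrunculin B, 20 µM Y-27632).

Background and membrane orientation can also bias the outermost 0.5 µm. Check a few cells against your microscope's software, and thin a bright decay to edge-level counts to confirm that dimness alone doesn't create a gradient.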